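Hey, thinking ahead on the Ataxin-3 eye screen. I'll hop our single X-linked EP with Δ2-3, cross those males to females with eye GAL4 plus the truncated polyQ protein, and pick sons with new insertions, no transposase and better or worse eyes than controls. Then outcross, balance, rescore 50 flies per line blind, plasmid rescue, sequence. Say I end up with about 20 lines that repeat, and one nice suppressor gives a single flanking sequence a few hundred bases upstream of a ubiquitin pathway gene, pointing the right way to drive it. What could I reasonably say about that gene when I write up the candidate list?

The thing a fly geneticist will notice is that Δ2-3 can leave more than one insertion, or a lesion where an element landed and left again, so the site you sequence isn't automatically the cause of the eye phenotype. For that to mislead you here, though, a second change would have to arise in the same line, modify the polyQ eye itself, stay with the chromosome you balanced and, if it's another EP, be missed by the rescue.

That's an unlikely combination. You're starting with one element, and most recovered hops will be single insertions. The sons get their X from their mothers, so the original EP site and any excision damage there are left behind. Selecting against the transposase stops further hopping, and outcrossing and balancing remove most unlinked changes. Blind rescoring then shows that the effect is heritable and follows the retained chromosome. A single flanking sequence doesn't prove there is only one insertion, but it fits, and an EP just upstream of a gene in the driving orientation is exactly what you'd expect for a real hit. I wouldn't hold up the list over this.

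You can reasonably call the gene a strong candidate suppressor, probably acting through GAL4-driven overexpression. I'd write something like: "An EP insertion a few hundred bases upstream of gene X, oriented to drive its expression, reproducibly suppressed the eye degeneration caused by truncated polyQ Ataxin-3, identifying X as a candidate overexpression suppressor." Give the insertion coordinates, orientation and blind scores alongside it.

Its role in the ubiquitin pathway makes it a sensible one to pursue first, though the screen doesn't establish a mechanism such as faster clearance of the protein. Reproducing suppression with an independent UAS-cDNA line would be the usual next step to turn it from a candidate into a confirmed modifier.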